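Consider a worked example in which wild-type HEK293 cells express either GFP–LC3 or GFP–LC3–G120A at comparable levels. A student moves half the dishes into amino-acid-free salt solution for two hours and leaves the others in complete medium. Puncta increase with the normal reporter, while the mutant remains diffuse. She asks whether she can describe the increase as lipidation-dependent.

With an unfamiliar stimulus, a diffuse mutant can mislead, possibly because endogenous lipidated LC3 displaces it. Both reporters must then be tested in ATG5-knockout cells. Here, however, the stimulus is ordinary starvation, for which the need for lipidation is established. The usual comparison is sufficient, and no knockout is needed. The student should subtract fed from starved puncta per cell for each reporter, summarize across independent experiments, and report lipidation-dependent recruitment, with G120A serving as her negative control.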